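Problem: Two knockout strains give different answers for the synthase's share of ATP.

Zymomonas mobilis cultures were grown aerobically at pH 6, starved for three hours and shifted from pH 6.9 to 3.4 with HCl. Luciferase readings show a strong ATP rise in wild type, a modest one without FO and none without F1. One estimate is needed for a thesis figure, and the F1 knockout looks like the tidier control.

Repeat the run with a 5 mM glucose aliquot beside the acid and mock aliquots of all three starved strains. Glucose yields ATP without the synthase, exposing a knockout that looks tidy because its substrate-level production has also failed. Using such a strain can inflate the estimate.

Reject any knockout whose glucose response is well below wild type. If the FO knockout passes, deduct its mock-corrected acid rise per biomass from the wild type's. Label the difference provisionally synthase-dependent and the remainder unexplained. If neither passes, leave the share unquantified.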